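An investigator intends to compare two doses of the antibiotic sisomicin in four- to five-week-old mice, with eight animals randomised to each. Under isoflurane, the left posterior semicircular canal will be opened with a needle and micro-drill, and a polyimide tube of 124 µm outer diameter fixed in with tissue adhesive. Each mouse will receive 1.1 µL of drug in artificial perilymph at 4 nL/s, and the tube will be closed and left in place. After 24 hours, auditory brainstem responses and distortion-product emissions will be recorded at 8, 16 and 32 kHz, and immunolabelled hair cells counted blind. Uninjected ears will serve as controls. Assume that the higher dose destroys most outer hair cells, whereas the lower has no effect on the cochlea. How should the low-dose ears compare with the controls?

Your 1.1 µL enters the canal over about four and a half minutes. That is comparable to a mouse's entire perilymph volume, so it is fair to ask whether delivery itself could harm hearing. However, the fluid does not accumulate in a closed chamber. It passes through the vestibule and displaces perilymph through the cochlear aqueduct, and at 4 nL/s pressure should rise little. Artificial perilymph preserves the ionic environment, the drilling is away from the cochlea and ossicles, and the sealed tube limits leakage. To mimic ototoxicity, the procedure would need to rupture membranes or cause a persistent leak or middle-ear effusion. These can happen in individual ears, but should not be typical. Uninjected controls cannot separate such damage from drug action, which would matter if you found a deficit.

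The overflow then reaches cerebrospinal fluid, and some could enter the opposite ear, if that is your control. It would be heavily diluted, though, and a dose harmless in the injected cochlea will not damage the other. Drug left in the tubing or lost through a leak likewise cannot create a low-dose deficit.

You should expect the low-dose ears to be essentially indistinguishable from controls at 24 hours, with similar brainstem thresholds and distortion-product emissions at 8, 16 and 32 kHz, and intact hair cell counts. An occasional surgical threshold shift of a few decibels would not change that reading, and would be far smaller than the loss of emissions and large threshold rises at the high dose.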